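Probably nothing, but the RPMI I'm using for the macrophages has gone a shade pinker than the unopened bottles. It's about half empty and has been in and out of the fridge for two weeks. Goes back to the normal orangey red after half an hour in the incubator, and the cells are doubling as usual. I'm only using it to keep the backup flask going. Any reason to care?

No, that's normal, and it's fine to keep using. RPMI is buffered with bicarbonate, and a half-empty bottle loses CO2 into the headspace each time you open it. The pH rises a little and the phenol red turns pinker. The return to orangey red in the incubator shows that it's equilibrating properly, and your cells are growing happily.

Keep the cap tight and warm only what you need for each feed, which also spares the glutamine. Once supplemented, a bottle is usually good for about a month in the fridge.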